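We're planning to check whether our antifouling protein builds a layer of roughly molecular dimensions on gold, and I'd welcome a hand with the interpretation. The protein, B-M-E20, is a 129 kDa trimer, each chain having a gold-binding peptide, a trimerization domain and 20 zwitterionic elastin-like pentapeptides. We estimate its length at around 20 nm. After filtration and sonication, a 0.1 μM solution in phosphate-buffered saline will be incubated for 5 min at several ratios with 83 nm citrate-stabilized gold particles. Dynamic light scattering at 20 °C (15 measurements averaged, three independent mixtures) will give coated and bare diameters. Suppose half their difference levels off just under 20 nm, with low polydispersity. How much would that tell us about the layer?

It would be good evidence that the protein forms a layer about one molecule thick, with a hydrodynamic thickness just under 20 nm.

Your particles would have grown from 83 nm to roughly 120 nm, a change far larger than the usual repeatability of light scattering. The plateau indicates that the surface saturates, whereas continued stacking would keep increasing the size. Low polydispersity argues against clumping, and since unprotected citrate gold aggregates readily at physiological salt, stability in saline also supports good coverage. Free protein scatters too weakly beside gold of this size to pull the average down appreciably.

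Curvature could influence packing, since the chains have about twice as much area at the outer edge of the layer as at the gold. However, each trimer has a footprint only a few nanometres wide on a particle of about 42 nm radius, so its binding site is nearly flat. The extra room might let the flexible tails relax and shift the thickness by perhaps a few nanometres. That is comparable to the uncertainty in your length estimate and too small to make a multilayer look like a monolayer.

You can therefore report a saturating coat of roughly molecular dimensions, consistent with trimers standing on their gold-binding ends with the zwitterionic chains facing outward. Give the value as a hydrodynamic thickness, which includes associated water, with the spread across your three mixtures.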